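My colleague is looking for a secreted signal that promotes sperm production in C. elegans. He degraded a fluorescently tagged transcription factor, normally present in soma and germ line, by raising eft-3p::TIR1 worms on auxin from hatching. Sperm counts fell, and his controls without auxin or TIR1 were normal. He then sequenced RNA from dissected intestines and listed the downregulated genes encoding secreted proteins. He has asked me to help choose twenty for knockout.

Measure the factor in germ cells before choosing any knockouts. The list assumes that the defect starts in the soma, yet eft-3p::TIR1 can also deplete germline protein heavily. If that explains the sperm loss, the intestinal changes may be irrelevant. Results from different labs are mixed, so test this strain at the dose, duration and stage used.

Using an independent germline marker, find the gonad's middle plane and average fluorescence over about three distal regions. Calculate (test − background)/(reference − background). Background comes from untagged animals with driver and marker, and reference from tagged animals lacking TIR1. Include untreated animals, which may already be partly depleted.

Then count sperm and measure germline protein after depletion with sun-1p (germ line), ges-1p (intestine) and lim-7p (sheath). If intestinal depletion lowers counts with germline protein preserved, the list is worth pursuing, especially if equally deep or deeper germline depletion than eft-3p gives has no effect. If only sun-1p reproduces the defect, look for targets within germ cells. Cross-check by comparing germline-restricted with whole-animal RNAi.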